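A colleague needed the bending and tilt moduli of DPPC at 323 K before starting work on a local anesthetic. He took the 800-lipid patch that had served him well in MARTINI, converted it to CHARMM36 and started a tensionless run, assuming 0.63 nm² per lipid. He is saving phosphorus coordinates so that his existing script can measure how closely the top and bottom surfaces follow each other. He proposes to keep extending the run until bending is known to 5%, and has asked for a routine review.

He should rebuild before spending more computer time. His box has side L = √(800 × 0.63/2) ≈ 15.9 nm, so its first wavevector magnitudes are 0.40, 0.56, 0.79 and 0.89 nm⁻¹. Only those under 0.9 times the leaflet decoupling wavevector, qd, belong in the fit. MARTINI's qd of about 1.1 nm⁻¹ admits all four. CHARMM36's 0.82 nm⁻¹ admits two, and two points cannot determine three parameters however long he runs.

I recommend about 1,800 lipids, giving a side near 24 nm and four usable magnitudes, with a fifth on the boundary. Reaching 5% may well take a microsecond or longer.

His script should fit the leaflets' height cross-spectrum C(q) to L²q⁴C(q)/kT = (1/κ + q²/κθ)[1 − (q/qd)⁴], with qd floating alongside the bending modulus κ and tilt modulus κθ. He should then confirm that four magnitudes still qualify, and estimate uncertainty from symmetry-equivalent modes and alternative cutoffs. He should not expect to recover his coarse-grained numbers, since MARTINI's tilt modulus is about twice as large.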